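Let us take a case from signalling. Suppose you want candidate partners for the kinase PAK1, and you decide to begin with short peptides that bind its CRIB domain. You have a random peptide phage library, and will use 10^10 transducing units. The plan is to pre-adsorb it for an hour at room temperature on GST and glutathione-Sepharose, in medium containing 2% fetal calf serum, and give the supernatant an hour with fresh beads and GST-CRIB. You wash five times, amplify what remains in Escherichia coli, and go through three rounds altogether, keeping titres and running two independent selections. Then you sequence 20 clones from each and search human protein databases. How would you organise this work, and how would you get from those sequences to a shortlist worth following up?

I would start with what else the phage can bind. GST, Sepharose, the glutathione linker and the tube all offer surfaces, but your pre-adsorption presents those same surfaces, and the serum blocks much of the general stickiness. To take over, a tag binder would have to escape subtraction repeatedly and outcompete real binders, which is unlikely if you pre-adsorb every round with ample GST. Sticking through the coat adds background, but all clones share that coat, so it should not enrich a particular peptide.

The liquids deserve a thought too. Serum brings proteases, and some media contain free glutathione, which could release the bait. However, 2% serum for two hours at room temperature is mild, and glutathione in media is at most micromolar, against the millimolar levels used for elution. Neither should derail the selection.

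The larger limitation is the database search, because a short peptide will match many human proteins by chance. The CRIB domain's known partners, Cdc42 and Rac, also bind through folded surfaces, so a real binder may mimic a shape without matching any partner's sequence.

I would run the plan as written, keeping the two selections separate and recording output over input each round, with a GST-only comparison. Look for rising recovery on GST-CRIB. Translate the 40 inserts, collapse duplicates and align them, favouring motifs found in different peptides and in both selections, since one repeated clone may just grow well. Retest representatives on GST-CRIB, GST and bare beads beside insertless phage, then confirm the best by competition with synthetic peptide and a scrambled control. Search the confirmed motifs using short-sequence settings, and rank proteins whose matching segment is conserved, exposed or disordered, and accessible to PAK1 inside the cell. Take the top five to ten into pull-downs and co-immunoprecipitation with full-length PAK1, checking that mutating the motif weakens binding.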